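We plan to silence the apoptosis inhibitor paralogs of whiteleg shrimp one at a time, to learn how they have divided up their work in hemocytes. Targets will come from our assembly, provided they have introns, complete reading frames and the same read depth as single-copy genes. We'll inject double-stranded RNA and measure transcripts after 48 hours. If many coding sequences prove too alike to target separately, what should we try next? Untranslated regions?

Most people would suspect alleles assembled twice, but those would show about half the normal depth, and your filter removes them.

I would ask instead about treating nearly indistinguishable genes as paralogs without knowing how far their likeness extends. When a long piece of DNA multiplies, everything on it multiplies too, and annotation lists each passenger as another member of its family.

Whiteleg shrimp has such a piece: an integrated nimavirus of about 280 kb, whose cargo includes apoptosis inhibitor genes with introns. I can't tell whether your targets lie in it. If they do, you would overestimate the shrimp's repertoire and spend months seeking a division of labor among repeats of one viral gene. Their untranslated regions would probably be just as hard to separate.

One gene in a multicopy endogenous virus can pass for a host expansion, introns and reading frames notwithstanding, so identify the repeated unit before redesigning anything. Align the flanks of the troublesome loci with each other and with the endogenous nimavirus sequence. If the match runs through neighboring genes, map the whole element to your assembly, choosing a cutoff from the identity distribution (above 95% suits recent insertions). Divide the nonoverlapping matched length by the element's length, compare that with your number of lookalike genes, and confirm that each lies inside a match. Treat those as one virus-borne group, and design paralog-specific RNAs for the host genes that remain.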